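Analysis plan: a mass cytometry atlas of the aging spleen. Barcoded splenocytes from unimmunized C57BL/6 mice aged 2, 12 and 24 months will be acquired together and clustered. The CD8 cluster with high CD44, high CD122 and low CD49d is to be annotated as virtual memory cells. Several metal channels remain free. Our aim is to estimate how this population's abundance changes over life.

One free channel will carry anti-Ly49 clone 14B11, and the cluster will be divided before counting. Like a manual gate, it can include Ly49+ regulatory cells. Unlike virtual memory cells, these crest in midlife and seem independent of T-bet, so their contribution will not cancel across ages or genotypes.

For each animal, virtual memory abundance will equal cluster abundance × (1 − f), where f is its Ly49+ share. Both subsets will be reported. Because findings differ between labs, the analyst should plot f by age and confirm Helios enrichment among Ly49+ events.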